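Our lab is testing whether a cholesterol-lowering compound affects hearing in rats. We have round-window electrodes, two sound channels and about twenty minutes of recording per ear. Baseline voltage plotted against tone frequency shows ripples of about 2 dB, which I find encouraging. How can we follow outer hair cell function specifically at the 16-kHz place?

Play 7.6 kHz at 30 dB SPL, with and without 16 kHz at 55 dB SPL. Subtract the complex 7.6-kHz amplitudes and track that difference. It reflects the 16-kHz place, where the louder tone saturates cells responding nearly in phase.

Putting both tones near 16 kHz selects currents that largely cancel. Your ripples promise little, because a component 18 dB down can produce them. In chinchillas, octave spacing gains roughly 10 dB, cutting averaging tenfold. Verify that advantage in an untreated rat, since it may not transfer.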